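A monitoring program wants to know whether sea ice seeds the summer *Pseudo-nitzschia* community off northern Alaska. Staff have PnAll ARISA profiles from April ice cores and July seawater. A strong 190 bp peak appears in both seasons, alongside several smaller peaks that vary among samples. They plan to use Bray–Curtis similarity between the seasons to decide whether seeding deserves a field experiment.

**1. What is significant about the shared 190 bp peak?**

That size belongs to *Fragilariopsis oceanica*, which PnAll amplifies despite being designed for *Pseudo-nitzschia*. It occurs in both ice and summer water, so retaining it could make the seasons look alike even if they shared no *Pseudo-nitzschia* at all.

**2. How should similarity be calculated?**

Check sizing against sequenced products to 1 bp. Keep the confirmed targets at 142, 147, 150, 151, 168, 178 and 180 bp, merging the *P. seriata* genotypes at 150 and 151. Divide each by its sample's target total. Similarity between two samples is then the sum, across species, of the smaller of their two proportions. Samples without targets have undefined proportions and are reported as nondetections. Show *F. oceanica* separately as a share of all signal.

**3. Would a shared unidentified peak support seeding?**

It would not yet, because it might come from another cold-water genus. Staff should report its share separately, repeat the comparison with unassigned peaks included, and sequence it if the decision changes.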